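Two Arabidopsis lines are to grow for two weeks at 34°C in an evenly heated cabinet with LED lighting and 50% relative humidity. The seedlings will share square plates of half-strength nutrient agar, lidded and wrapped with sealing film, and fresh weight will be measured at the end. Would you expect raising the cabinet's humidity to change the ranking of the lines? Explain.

Model answer: Sustained heat at moderate humidity invites suspicion, because hot air draws water strongly from living tissue and can add a second, unrecognized stress. Potted Arabidopsis probably suffers in this way. It needs at least 80% humidity for weeks above about 32°C, and failure in drier air understates its heat tolerance.

That explanation requires dry air to be in contact with the leaves. These seedlings are enclosed with a gel that is almost entirely water, which keeps the small air space close to saturation. The cabinet's 50% describes air that the leaves do not experience.

No change in ranking is therefore expected. The cabinet can stay at its usual humidity, and the lines can be weighed and compared as planned, with the result reported as growth on plates at 34°C.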